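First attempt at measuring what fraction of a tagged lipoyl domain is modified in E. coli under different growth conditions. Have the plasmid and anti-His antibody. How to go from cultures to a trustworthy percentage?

I would separate the forms by native PAGE and blot with anti-His. Lipoylation removes a positive charge, so the modified domain runs faster.

1. Grow three independent cultures per condition, harvesting at matched OD. Keep induction low and constant, since overexpression saturates lipoylation.
2. Chill, pellet and lyse promptly, then clarify.
3. Run a 15 to 20% native gel with unmodified (lysine-to-alanine mutants won't do, as they also lose the charge) and fully modified standards. Make these in a lipB lplA strain and with LplA, lipoate and ATP, respectively.
4. Blot a dilution series, and divide modified signal by the sum of both bands within the linear range.
5. Check accuracy with known mixtures of the standards.

If the standards separate poorly, try them on SDS-PAGE too. The related E. coli protein GcvH runs faster there when octanoylated, though your lipoylated domain may not.

Confirm key samples by intact mass, because octanoylated domain (+126 Da) migrates like lipoylated (+188 Da) on native gels.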